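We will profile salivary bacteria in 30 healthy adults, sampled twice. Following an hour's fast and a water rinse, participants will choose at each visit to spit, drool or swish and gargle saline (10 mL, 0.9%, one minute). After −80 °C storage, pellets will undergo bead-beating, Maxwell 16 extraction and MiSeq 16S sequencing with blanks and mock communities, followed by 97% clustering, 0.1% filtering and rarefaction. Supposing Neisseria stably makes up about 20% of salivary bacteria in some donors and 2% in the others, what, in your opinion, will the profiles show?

Saliva pools bacteria shed continually from the tongue, cheeks, teeth and throat. Spitting, drooling and rinsing all draw mainly on that same mixture. A rinse dilutes it, but pelleting recovers the cells, and 16S sequencing reports proportions, so the volume collected has little bearing on the profile. Extraction and amplification introduce some bias, which is shared across samples processed alike.

Letting participants choose their method does raise the question of whether technique could masquerade as a donor difference. To do so here, it would have to shift Neisseria by something approaching tenfold. Gargling may add some throat organisms, and spitting may loosen a little more surface material, but diluting 20% to 2% would require about nine-tenths of the recovered bacteria to come from an extra source with no Neisseria. That is implausible for these gentle methods after the same fast and water rinse. Shifts of roughly a few percentage points are more realistic.

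The profiles should therefore separate the donors clearly into a high-Neisseria group near 20% and a low group near 2%, with each person staying in the same group at both visits, even after changing method. The mock communities will indicate how far processing moves the exact percentages. Clustering at 97% preserves a genus-level difference, and 2% is twenty times the filtering threshold, giving about 200 reads at a rarefied depth of 10,000. The design is adequate to show this contrast.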